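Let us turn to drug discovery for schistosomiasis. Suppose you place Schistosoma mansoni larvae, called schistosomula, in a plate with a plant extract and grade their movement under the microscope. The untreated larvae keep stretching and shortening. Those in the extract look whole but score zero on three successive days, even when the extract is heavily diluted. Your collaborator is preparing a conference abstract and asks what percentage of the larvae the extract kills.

You cannot tell her yet, because a paralysed larva also scores zero. Juvenile liver flukes can stay alive for days at roughly a thousand times the concentration that halves their movement. That margin may differ in schistosomes, but it shows why neither total stillness nor activity at high dilution measures killing. Validate a live/dead stain on healthy and deliberately killed schistosomula, apply it to the treated larvae, and divide the number confirmed dead by the number examined. Until you have that count, the abstract should say "inhibits motility", with survival not determined.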